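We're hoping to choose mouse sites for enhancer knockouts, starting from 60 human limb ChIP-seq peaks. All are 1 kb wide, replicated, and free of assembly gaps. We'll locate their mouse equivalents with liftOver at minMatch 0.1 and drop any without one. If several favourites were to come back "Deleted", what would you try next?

Poorly assembled starting sequence would be many people's first guess, but your peaks contain no gaps. I'd look instead at letting one lookup veto a candidate. A catalogue of matches holds only what its maker's rules found and retained, so a missing entry may reflect those rules.

Your catalogue is the chain file, and "Deleted" doesn't establish an evolutionary deletion. You could discard enhancers that mice do possess, and no lower threshold would get them back.

Try an independently constructed multispecies alignment, such as Ensembl's mammalian EPO. It recovers many regions that permissive liftOver misses, without needing a higher overall mapping rate to do so. Match the assemblies and query all 60, provisionally accepting any with at least one base aligned to a mouse base. As you'll be making animals, inspect the aligned length and flanking gene order for every rescue, since some could be false. Drop a peak as non-alignable only when both the chains and EPO fail to place it.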